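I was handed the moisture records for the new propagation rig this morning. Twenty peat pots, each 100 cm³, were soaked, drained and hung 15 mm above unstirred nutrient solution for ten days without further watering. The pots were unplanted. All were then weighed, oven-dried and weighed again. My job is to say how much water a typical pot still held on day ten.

My default is to treat the pots as one drying population and average them, which fails when roots bunch together across the gap and wick up solution. Even three can keep a pot above 70% water while others dry out. But these pots were unplanted, so nothing bridged the gap, and the default holds.

I will calculate 100 × grams lost / 100 cm³ for each pot, which makes every gram one percentage point. Then I will report the mean and spread as the day-ten water content of unplanted pots.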